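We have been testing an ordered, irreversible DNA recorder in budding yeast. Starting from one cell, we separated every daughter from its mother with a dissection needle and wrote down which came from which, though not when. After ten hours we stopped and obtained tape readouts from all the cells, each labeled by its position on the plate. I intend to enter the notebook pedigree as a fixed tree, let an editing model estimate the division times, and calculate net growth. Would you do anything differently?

I would do as you propose. Fixed-tree dating causes trouble when the topology comes from clustering the edits. Cells assigned to the wrong family then leave their supposed ancestors almost unedited, which may explain why divisions pile up early and growth can come out at more than twice its real value. You established parentage with a needle, independently of the tapes, so that source of error is absent and a topology search is unnecessary.

Encode each budding event as a split between the continuing mother and her daughter. In SciPhy, hold this topology constant, set the origin at ten hours and sample the node times, allowing tape-specific editing rates and unequal insertion probabilities. Use a birth-death-sampling prior with the sampling fraction at one, because you read every cell.

Once independent chains agree, report net growth per hour, r, as birth minus death. Expect a broad interval from so small a pedigree. Finally, see whether exp(10r) is near the number of cells on the plate and whether ln(2)/r resembles your strain's doubling time.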